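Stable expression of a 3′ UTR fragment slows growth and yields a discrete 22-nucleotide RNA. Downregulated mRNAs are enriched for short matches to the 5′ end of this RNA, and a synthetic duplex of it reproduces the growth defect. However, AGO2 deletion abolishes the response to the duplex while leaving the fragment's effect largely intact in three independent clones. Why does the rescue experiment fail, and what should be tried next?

Most likely, deleting AGO2 has not removed the silencing activity that the fragment uses. AGO1, AGO3 and AGO4 also support seed-mediated repression, and a transfected duplex can lose its seed effect without AGO2 while vector-expressed guides stay active. Sustained expression may favor loading into the others, or a perfectly paired duplex may need AGO2 to cleave and discard its passenger strand. This split may not hold in every line, so check yours with controls expressed like the fragment.

The second possibility is that the fragment slows growth another way, such as by sequestering an RNA-binding protein or miRNA, and the duplex gives a similar phenotype because transfection delivers far more guide. Three concordant clones make a clonal artifact unlikely.

I would work in this order, starting the first three together:

1. Express two known seed-acting shRNAs and a scrambled control in parental and knockout cells, matching the fragment's vector, selection and timing. The failed rescue argues against silencing only if these shRNAs are still expressed but stop working in the knockouts.
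2. Mutate two or three seed bases within the fragment, preserving any predicted stem with compensatory changes. Confirm that the fragment and small RNA still accumulate. Restored growth in both parental and knockout cells would implicate the seed.
3. Measure the 22-nucleotide RNA and five to ten of the downregulated, seed-matched mRNAs in the knockouts. Continued repression points to other Argonautes, whereas slow growth without repression points to another mechanism.
4. If the shRNAs stay active, deplete AGO1 and AGO3 in the knockouts, adding AGO4 if expressed (it can rise once the others are gone). Alternatively, induce the TNRC6B-derived T6B peptide, which blocks miRNA-type repression by all four. Repeat the shRNA controls, and compare against empty vector in each background, because these treatments can slow growth themselves.
5. Confirm loading by pan-Argonaute pulldown and northern blot. Also titrate the duplex from about 0.1 to 10 nM alongside a version with central passenger mismatches. If that version works in the knockouts, duplex design explains the discrepancy.

If the growth defect survives both seed mutation and Argonaute inhibition that disables the controls, map the active region with deletions, disrupt any short reading frames, and identify bound proteins by RNA pulldown. I would not rely on a DICER1 knockout alone, since some small RNAs reach Argonaute without it.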